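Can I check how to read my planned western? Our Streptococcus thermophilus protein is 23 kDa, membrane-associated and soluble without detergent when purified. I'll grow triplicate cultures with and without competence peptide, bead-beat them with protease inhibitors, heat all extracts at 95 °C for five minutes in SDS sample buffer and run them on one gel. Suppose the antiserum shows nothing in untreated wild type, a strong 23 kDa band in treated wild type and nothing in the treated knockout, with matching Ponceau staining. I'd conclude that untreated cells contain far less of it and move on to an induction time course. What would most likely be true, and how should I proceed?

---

The first issue is the band's identity. It appears at the expected size in treated wild type and disappears in the treated knockout, which makes a cross-reacting protein induced by the peptide very unlikely.

The next is whether untreated cells could contain plenty of protein that the blot misses. A western reflects abundance provided that the protein is extracted, enters the gel and is recognized similarly in both conditions. Heating to 95 °C can aggregate very hydrophobic membrane proteins, but this one is soluble without detergent, suggesting a peripheral association, and the strong treated band shows that it tolerates the procedure. That band also demonstrates adequate transfer and antibody binding.

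Competence could alter the cell wall and make treated cells easier to break. However, bead beating is fairly insensitive to such changes, and matching Ponceau staining shows that comparable amounts of extracted protein reached the membrane. Selective loss into a membrane pellet would matter if the extracts were fractionated, but no such step is described. Degradation confined to untreated lysates would have to be almost complete in three cultures despite protease inhibitors, which is implausible. A modification that hides every epitope from an antiserum after denaturation is similarly remote.

None of these alternatives competes well with ordinary induction, especially since competence signalling in this organism switches many genes from nearly silent to strongly expressed. Untreated cells very likely do contain far less of the protein, with the blank lane meaning that it is below detection. The proposed reading is sound, and the induction time course can go ahead with the same sample preparation.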